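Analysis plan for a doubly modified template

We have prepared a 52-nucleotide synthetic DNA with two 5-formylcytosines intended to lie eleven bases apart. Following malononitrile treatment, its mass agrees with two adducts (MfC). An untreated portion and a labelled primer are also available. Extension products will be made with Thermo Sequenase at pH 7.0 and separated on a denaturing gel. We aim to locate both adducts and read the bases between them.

**Rationale.** Reaching the second site depends on getting past the first. Although MfC reads as T in conversion sequencing, extra dATP would hinder this. The enzyme inserts both A and G opposite MfC and pauses after A, so our main design choice is to favour G.

The related enzyme KlenTaq prefers A by roughly 1.7-fold, giving an estimated A fraction of 1.7[dATP]/(1.7[dATP] + [dGTP]). That is about 60% with equal concentrations and 30% with fourfold excess dGTP. These are insertion estimates and will not be reported as stall fractions.

**Procedure.**

1. All reactions will contain 37.5 µM dATP, 150 µM dGTP, 75 µM dCTP and 75 µM dTTP, with 3 pmol primer, 4 pmol template and 2 U enzyme in 10 µL.
2. Four reactions will receive, respectively, 1.125 µM ddATP, 4.5 µM ddGTP, 2.25 µM ddCTP and 3 µM ddTTP.
3. A fifth will receive 112.5 µM 3,7-dideaza-ddATP, custom made if necessary. At pH 7.0 its protonated base pairs with MfC in preference to T. A sixth will have no terminator.
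4. We will incubate at 60 °C for two hours, processing untreated DNA alongside.

**Calling rule.** An MfC call will require a strong fifth-lane band beyond the sixth-lane background. A ddGTP band cannot settle identity, because both C and MfC produce one. If template T positions appear in the fifth lane, we will reduce the analogue.

**Contingency.** If pausing remains strong, we will lower dATP:dGTP further, keeping each canonical terminator proportional to its dNTP. We will compare stalled with full-length product and watch for new stops from dATP shortage. Mass spectrometry can identify the base inserted in stalled material.

**Limits.** Support comes from only a few similar synthetic templates, so calls will be qualitative. Any change of enzyme, pH or template length will prompt retesting. We will not extend conclusions to genomic DNA or PCR.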